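Atomic force microscopy is meant to reveal a protein's architecture by feeling its surface. On septin filaments purified from bacteria, it finds repeating bumps that suggest protein domains. They are probably leftover lipid, but a height map cannot settle their chemistry.

Electron microscopy is used to check that plant geminivirus shells have fused into their normal twins. Two unfused shells side by side give a similar figure, so scoring all pairs overstates successful assembly unless each seam is examined.

Both methods find a real object, which is then too readily named from its exterior.

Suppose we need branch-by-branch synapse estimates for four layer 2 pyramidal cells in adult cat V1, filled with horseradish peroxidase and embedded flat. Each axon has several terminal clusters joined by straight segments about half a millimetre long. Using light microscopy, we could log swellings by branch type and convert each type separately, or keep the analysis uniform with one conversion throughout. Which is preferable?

Swellings are also judged from outside, so some may be other structures, and these needn't be evenly distributed.

| | Septin | Virus | Axon |
|---|---|---|---|
| Seen | Bump | Pair | Swelling |
| Assumed | Domain | Fused twin | Synapse |
| Confused with | Probable lipid | Unfused shells | Mitochondrial bulge lacking vesicles |

On these axons, the bulges are known to occur mainly between clusters. A uniform factor of 1 would inflate the straight segments about 1.8-fold, while a lower uniform factor would shortchange the clusters.

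Take the first option. Only about half the swellings on straight linking segments make synapses, although nearly all cluster swellings do. Mark the compartment boundaries before counting, record your size threshold, and apply 0.55 to links and 1 to clusters. Give each linking estimate a range of 0.4 to 0.7 times its raw count.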